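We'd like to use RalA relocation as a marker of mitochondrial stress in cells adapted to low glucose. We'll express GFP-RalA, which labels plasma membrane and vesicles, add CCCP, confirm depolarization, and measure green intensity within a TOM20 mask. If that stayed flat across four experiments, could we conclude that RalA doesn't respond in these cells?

Your score needs two things to happen: the protein must move, and it must end up inside a boundary. Such compound tests lose responders that manage only the first. Likewise, fungal spores kept alive by zinc in an inhibitor can look dead if the test requires them to grow. Here, vesicles stopping just outside the mask would have you calling responsive cells inert, however often you repeated it.

Ral does tend to form puncta alongside mitochondria after CCCP, so a flat value wouldn't exclude relocation. Draw line profiles in treated and untreated cells, and if the peaks are displaced, score proximity in both. Compare puncta-to-mitochondrion distances with randomized positions in the same region, and report no detectable relocation only if proximity is unchanged too.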